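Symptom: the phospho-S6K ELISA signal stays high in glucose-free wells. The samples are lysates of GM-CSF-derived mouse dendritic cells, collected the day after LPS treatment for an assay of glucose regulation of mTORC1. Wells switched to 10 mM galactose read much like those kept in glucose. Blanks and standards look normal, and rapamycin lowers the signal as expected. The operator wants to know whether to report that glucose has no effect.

The likely cause is the galactose. It supports enough mitochondrial ATP production in these cells to prevent AMPK activation, so mTORC1 keeps phosphorylating S6K. The reading can be accurate without revealing what glucose shortage does.

Before reporting, rerun the plate with 0–2 mM glucose as the only added sugar, against a 10 mM reference. Activate normally for 8 hours, wash, and allow about 20 hours in the new media, prepared with dialysed serum. Expect the signal to drop towards the rapamycin value, and verify that the deprived cells are still viable.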